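When a protease cleaves concentrated blood plasma less completely than dilute plasma, it is easy to blame excess protein. The fault actually lies with small solutes, possibly salts, and dialysis removes the trend. Dilution alone leaves suppression in place when the enzyme is scaled down too.

A low glutathione reading can be misread in a similar fashion. Blood extracts treated with chloroform seem to contain less of the oxidised form than they do, probably because residual solvent inhibits the measuring enzyme. Each time, an effect of accompanying material is credited to the substance under study.

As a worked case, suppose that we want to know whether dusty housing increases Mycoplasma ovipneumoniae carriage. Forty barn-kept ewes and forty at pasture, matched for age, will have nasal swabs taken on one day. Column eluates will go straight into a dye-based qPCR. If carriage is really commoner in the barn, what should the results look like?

The comparison assumes that unrefined samples all let the reaction work equally well. Wherever they carry inhibitors, readings fall, and the dirtier group may fall further. Nasal material here takes the place of the solutes and solvent. Expect too few positives in both groups. If dust worsens inhibition, which is only a suspicion, housing might even look protective.

Nasal extracts can suppress qPCR despite column purification, so much that 1:10 dilution reveals several times more positives. It works here because the polymerase dose stays constant. Run every extract at both strengths, require the correct melt peak, and compare dilution-only positives between groups. Since diluted nasal extracts can still miss most carriers, sample both groups from the nasopharynx, obtaining more target with less background DNA and less inhibition.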